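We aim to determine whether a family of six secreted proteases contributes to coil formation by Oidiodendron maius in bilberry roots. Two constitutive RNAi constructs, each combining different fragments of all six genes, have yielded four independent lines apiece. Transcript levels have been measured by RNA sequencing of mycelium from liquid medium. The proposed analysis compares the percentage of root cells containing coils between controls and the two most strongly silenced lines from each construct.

The sequencing libraries came from liquid medium, whereas coils are counted in roots. Targets suppressed in liquid can regain or surpass wild-type expression in a host, and using two constructs does not exclude this. Support comes from a small number of pathogens, so we will test it by comparing both conditions.

Before choosing lines, we will sequence roots colonized by each candidate, wild type and an empty-vector control, with at least three biological replicates. A wild-type pilot will fix early and established harvests covering all six genes' induction.

Only reads mapping uniquely outside the construct fragments will count. Libraries will be normalized on fungal reads alone. For each target and untargeted paralog, relative expression will equal the line's normalized count divided by that of wild type in roots at that harvest.

These separate ratios, read alongside abundance, will determine selection. Family totals will not be used. Consistent escape will prompt a new construct or a narrower hypothesis. We will attribute a change in coils to silencing only if independent lines agree and knockdown persists in the scored plants.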